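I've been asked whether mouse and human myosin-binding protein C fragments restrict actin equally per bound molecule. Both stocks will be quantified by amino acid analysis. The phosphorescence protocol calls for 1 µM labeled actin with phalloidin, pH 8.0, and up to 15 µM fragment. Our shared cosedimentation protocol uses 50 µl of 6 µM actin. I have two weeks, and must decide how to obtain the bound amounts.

A dye assay might respond differently to the two proteins, but amino acid analysis takes care of that. The less visible problem is that our protocols work at concentrations sixfold apart. If I follow both as written, an equation has to bridge them, and a good fit at one end is no evidence that its parameters hold at the other.

For these fragments the bridge can fail, leaving actual binding at about half the estimate. There isn't much evidence, and no known reason, but a closely related construct can be fine. If only the human fragment fell short, I'd be crediting its effect to twice as many molecules as were there, and announcing a species difference in potency. Testing just the mouse fragment would falsely reassure me.

So the first week goes to measuring both occupancies in the phosphorescence conditions. I'll use 300 µl at 1 µM to keep our usual quantity of actin, with the same label, phalloidin, buffer and temperature, and go all the way to 15 µM fragment. I'll subtract bound from total when fitting against free protein, but that correction could never have replaced the matched experiment. Only the fragment-to-actin ratios from these pellets will go into the comparison.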